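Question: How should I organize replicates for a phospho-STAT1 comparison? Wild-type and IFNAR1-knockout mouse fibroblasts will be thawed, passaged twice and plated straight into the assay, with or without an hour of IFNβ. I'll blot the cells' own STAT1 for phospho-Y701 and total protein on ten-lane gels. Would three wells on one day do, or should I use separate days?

Best answer: Replication helps only if the mark you measure tracks the receptor. That link can fail when a signaling protein is overproduced: transfected STAT1 can be phosphorylated on Y701 without interferon signaling, and repeats would merely reproduce the understated induction. But this takes extra STAT1, and your cultures go from flask to assay with only their own. That is the standard design for measuring receptor-dependent signaling, so carry on.

Use at least three independent cultures on separate days, keeping each day's four conditions on one gel. Normalize phospho to total, calculate treated over untreated, and compare log fold changes between genotypes, paired by day.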